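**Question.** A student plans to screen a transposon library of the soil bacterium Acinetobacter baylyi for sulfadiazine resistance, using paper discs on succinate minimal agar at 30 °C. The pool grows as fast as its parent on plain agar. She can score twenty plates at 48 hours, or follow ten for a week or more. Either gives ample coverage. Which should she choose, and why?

**Model answer.** The first design takes its endpoint from unhindered growth and applies it to growth under stress. Anything that is merely slow is then recorded as unable, so capacity is underestimated. Mouse stem-cell models of the blood-brain barrier illustrate this: they seem leaky on the two-day schedule of many human models, but seal in about a week.

Mutants near the disc may likewise be growing, yet still invisible when the lawn is mature. Twenty early plates could give twenty false negatives. Normal growth on plain agar says nothing about speed under the drug.

She should follow ten plates. Sulfonamide-resistant E. coli can need about seven days to show inside the zone, against two for other drug classes, which is reason to suspect a lag in her species. She should include parent-only plates, count daily for at least a week, and score once the surplus of library colonies plateaus. An empty zone on day two should be reported as inconclusive.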